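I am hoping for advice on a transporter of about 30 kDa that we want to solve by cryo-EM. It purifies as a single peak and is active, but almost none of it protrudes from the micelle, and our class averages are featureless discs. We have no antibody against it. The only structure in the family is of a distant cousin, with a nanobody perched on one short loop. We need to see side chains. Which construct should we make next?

Borrow the cousin's epitope, because even a carefully designed BRIL fusion can bend and blur your transporter. If your equivalent loop is similar in length, poorly conserved and functionally dispensable, replace it with the cousin's whole epitope-bearing segment. Keep the helical register, add no linkers, and copy nearby supporting residues. Adapt the nanobody's framework to bind the universal anti-nanobody Fab, NabFab, then add that Fab and its elbow-stiffening nanobody. The evidence comes from one target, so compare activity with wild type and look for side chains in your own helices in pilot data.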